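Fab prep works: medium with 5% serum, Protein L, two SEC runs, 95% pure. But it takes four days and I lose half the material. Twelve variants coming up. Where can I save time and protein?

I'd drop the second SEC run and make Protein L do more of the cleaning, which should get you to about two days. First, run equivalent fractions from each step on a nonreducing gel to locate the losses and see whether one SEC run is enough.

- If Fab is in the flowthrough, load more slowly or add resin.
- If albumin carries over, wash with 20 column volumes, including a 0.5 M NaCl step.
- If Fab precipitates on elution, collect straight into a tenth volume of 1 M Tris, pH 8.5.
- If free light chain is the contaminant, try CH1 resin for human Fabs.

Run the twelve on parallel gravity columns, after checking that each binds Protein L. For initial screening, just desalt, saving SEC for the winners unless aggregates would skew your assay. Keep one SEC run if you see a 150 kDa band, which may be bovine IgG carried through Protein L, though that's less likely with fetal serum.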